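How do you know that the surface under your microscope is still the one you prepared? In the embryonic mouse brain, immune cells called macrophages cling to the walls of fluid cavities, with no tissue around them. Preparation and staining dislodge them, possibly during rinses and transfers, so the walls look sparsely populated and attached cells seem to have been floating.

The general point is that an exposed, weakly held layer can be rearranged by the liquids we apply, and a sharp image of the aftermath is easily believed. Now try a problem from materials science.

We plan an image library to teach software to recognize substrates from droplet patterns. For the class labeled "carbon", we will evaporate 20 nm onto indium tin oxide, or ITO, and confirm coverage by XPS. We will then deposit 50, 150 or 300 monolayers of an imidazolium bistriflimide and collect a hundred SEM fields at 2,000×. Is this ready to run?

Our carbon is as exposed as those macrophages, and the ionic liquid stands in for the staining solutions. Where carbon moves, we will file pictures of droplets on ITO under "carbon", and the software will learn our mistake. The biologists can secure their cells under agarose, but covering our surface would defeat the purpose.

We must therefore change the plan. The liquid displaces this coating by about 200 monolayers, and a short-chain triflate needs only 100. Earlier XPS cannot justify the label. Drop the 300, and pilot 25, 50, 100, 150 and 200. After dosing, go up to 20,000–100,000× and look between droplets for ITO grains and retracted carbon. Admit images to the library only from doses below the onset of damage, and stay clear of coating edges.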